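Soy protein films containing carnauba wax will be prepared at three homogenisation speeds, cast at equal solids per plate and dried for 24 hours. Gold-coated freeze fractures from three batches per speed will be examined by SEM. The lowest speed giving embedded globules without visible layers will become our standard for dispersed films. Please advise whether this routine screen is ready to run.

The pass criterion rests on not seeing something, with no assurance that the method would show it. When an image records mostly texture, adjoining regions of different composition can appear unbroken, and replication merely repeats the omission. Here an undetected wax band would count as a success. The screen would therefore lean toward too low a speed, whose coarser droplets are more liable to separate during a day on the plate.

In pea protein with candelilla wax, a fracture can look compact and full of globules although some wax has segregated to both the upper and lower faces. Reliance on relief is the probable explanation. Whether soy and carnauba behave alike needs checking before you adopt a standard.

Please add a batch at each speed with Sudan III dissolved in the wax before homogenising. Examine cross-sections by differential interference contrast at about 200×, including a wax-free film so that optical edge effects aren't scored as bands. Image the air side and underside separately by SEM at 1000–2500×, in several places because deposits may be patchy. Then rewrite the criterion to select the lowest speed at which dye is spread through the thickness and neither face shows wax enrichment.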